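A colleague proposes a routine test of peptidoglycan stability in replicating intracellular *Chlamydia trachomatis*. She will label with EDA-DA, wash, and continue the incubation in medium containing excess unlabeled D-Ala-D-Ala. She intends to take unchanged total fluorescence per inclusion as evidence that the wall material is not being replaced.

That conclusion would not follow, because the competitor does not stop relabeling. In strain L2 in cycloheximide-treated mouse fibroblasts, signal erased by an hour of MreB inhibition returns upon drug removal, without new probe and despite excess D-Ala-D-Ala.

She should compare inclusion totals after one-hour chases with and without 75 µM A22. Extra treated wells, washed and fixed after 30 and 60 minutes in plain medium, will test for reusable label. As the drug itself may start the breakdown, she should record any drug-dependent decrease as loss during MreB inhibition.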